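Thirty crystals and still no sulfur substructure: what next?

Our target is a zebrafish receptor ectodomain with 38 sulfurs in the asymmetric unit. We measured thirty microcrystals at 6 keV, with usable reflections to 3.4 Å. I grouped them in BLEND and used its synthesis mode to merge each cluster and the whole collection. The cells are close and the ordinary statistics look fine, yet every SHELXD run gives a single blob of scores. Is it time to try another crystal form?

Best answer: Trying cluster after cluster is the standard move, but BLEND's synthesis mode uses AIMLESS, so all your attempts share one scaling method. Sulfur's Bijvoet differences are roughly 1%, and the errors left by conventional scaling can mask them in every cluster.

Change the merging program before you change crystals. Feed all thirty unmerged sets, indexed alike, to phenix.scale_and_merge without combining Friedel mates. Its local scaling and anomalous weighting may expose a signal you already own. If sweep sizes differ greatly, reduce minimum_datafile_fraction to about 0.05 so that the short ones count.

Redo your clusters in Phenix too, and compare them using phenix.anomalous_signal and SHELXC. Prefer the full set unless a cluster clearly wins. Small subsets can fail even with I/σ near 70, so aim for about twice that, with a few hundred observations per Friedel mate.

Cut where d″/σ reaches about 1.3, run up to 10,000 SHELXD trials, and verify any separate high-scoring group by density modification. This has not been tested widely, and XSCALE is an open question, so compare merges yourself.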